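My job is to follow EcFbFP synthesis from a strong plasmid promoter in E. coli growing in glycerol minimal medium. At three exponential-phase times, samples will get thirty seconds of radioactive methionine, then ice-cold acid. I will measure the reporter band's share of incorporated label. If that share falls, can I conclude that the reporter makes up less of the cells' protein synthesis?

A falling signal makes me ask whether less is arriving or more is leaving. Immune cells in tumours can display less of a receptor despite blocked shedding, probably because synthesis and internalisation also change. And EcFbFP fluorescence/OD can sink in this medium under a steady promoter, partly through degradation and possibly for want of flavin, which is why fluorescence work calls for iLOV checked against YFP.

That error needs an accumulated pool with time to decay. My pulse sees only protein made in the last half minute, and counts it with or without flavin. I will proceed as written and read a falling share as reduced relative synthesis.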